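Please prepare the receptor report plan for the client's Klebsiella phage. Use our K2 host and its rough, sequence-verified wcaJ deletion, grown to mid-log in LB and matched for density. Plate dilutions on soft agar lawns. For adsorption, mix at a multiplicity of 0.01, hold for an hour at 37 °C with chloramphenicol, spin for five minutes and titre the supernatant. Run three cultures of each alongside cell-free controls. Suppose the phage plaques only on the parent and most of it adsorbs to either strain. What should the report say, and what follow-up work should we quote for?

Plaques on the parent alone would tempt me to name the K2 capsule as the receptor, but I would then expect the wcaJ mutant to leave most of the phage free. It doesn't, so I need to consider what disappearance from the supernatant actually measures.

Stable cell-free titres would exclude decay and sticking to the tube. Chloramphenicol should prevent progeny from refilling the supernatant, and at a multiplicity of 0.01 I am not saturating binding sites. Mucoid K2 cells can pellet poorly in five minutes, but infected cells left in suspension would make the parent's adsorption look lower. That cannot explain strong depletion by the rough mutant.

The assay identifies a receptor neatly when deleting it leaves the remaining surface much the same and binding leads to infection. It also requires that deleting the gene really removes the structure. Have I measured that? Rough colonies tell me only that most of the capsule has gone. The pathway would not predict it, but it has been found experimentally that a wcaJ deletion can leave very large polysaccharide behind, along with slow binding that removes most phage by an hour. Evidence that the polymer causes the binding is thin, and laboratories have had mixed results, so I need to look at our own strain.

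My report will say that plaquing is lost in the mutant, that capsule remains a candidate receptor, and that capsule-independent binding has not been shown. I'll quote for comparing the parent, this deletion and a second capsule mutant by alcian blue gel and by adsorption at ten and sixty minutes. Because the stain is not specific, any large material gets a K2 depolymerase digest. A search for another receptor is worth the client's money if binding persists where no polymer is detectable.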